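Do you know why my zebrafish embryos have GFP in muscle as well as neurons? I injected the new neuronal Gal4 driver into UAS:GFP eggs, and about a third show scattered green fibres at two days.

This is most likely ordinary ectopic expression from injected DNA. Injected embryos carry many unevenly distributed plasmid copies, and muscle fibres are particularly prone to expressing them regardless of the promoter. Gal4 then amplifies even a slight leak into bright GFP. Scattered fibres in a third of embryos are no reason to abandon the driver, provided the expected neurons are labelled.

Look at uninjected siblings to confirm that the UAS:GFP line is not itself leaky. If they are clean, carry on. For tidier transient expression, try about 10 to 15 pg of plasmid, with roughly 25 pg of transposase mRNA if it is a Tol2 construct, injected into the cell at the one-cell stage.

The real test is the next generation. Raise healthy embryos with good neuronal expression, even those with a few green fibres, then cross the adults to UAS:GFP and compare offspring from at least three independent founders. Muscle expression usually disappears, and if it persists in just one line, it is probably an insertion-site effect.

If every line shows it, the construct itself is active in muscle. In that case, try a larger regulatory fragment, a different minimal promoter or a knock-in at the endogenous gene.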